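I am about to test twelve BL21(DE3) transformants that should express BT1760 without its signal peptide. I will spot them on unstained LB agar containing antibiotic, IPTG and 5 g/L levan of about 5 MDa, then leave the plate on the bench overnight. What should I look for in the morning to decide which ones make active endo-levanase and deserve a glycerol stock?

Most people look for clearing, but that rule could send your good transformants to the bin. Cells making active BT1760 can produce a broad, cloudy halo overnight, probably because the levan is only partly digested.

Add an empty-vector spot, and mark every transformant with either a cloudy or a clear zone. Cut plugs from those zones, from distant agar and from the control, melt them at 100°C, and run thin-layer chromatography beside sugar standards. Intact levan remains at the origin. Freeze the clones that give a ladder of oligosaccharides absent from both comparison plugs.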